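A microbiologist would normally take equal bacterial burdens to mean equal ability to colonise. In immunodeficient mice, however, a defective Borrelia strain can catch up with its parent, probably because numbers near an upper limit. Lowering the dose uncovers the defect.

Yeast growth can be just as forgiving. Cells need so little product from a spliced reporter gene that, unless the reporter is very weak, a splicing mutant still grows. In both examples, success says little about how much capacity remains.

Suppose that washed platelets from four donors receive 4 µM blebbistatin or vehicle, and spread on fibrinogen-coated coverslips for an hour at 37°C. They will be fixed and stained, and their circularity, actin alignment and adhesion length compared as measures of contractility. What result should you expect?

| System | Capacity reduced | Forgiving outcome |
|---|---|---|
| Borrelia | Colonising ability | Final burden |
| Yeast | Splicing | Growth |
| Platelet | Myosin activity | Shape |

Expect little difference, despite a large fall in force. Traction roughly halves at 1 µM, whereas circularity and alignment hold until about 16 µM, apparently because modest activity builds a normal-looking cell.

The remedy here is a finer measurement, and it has to be learned: mild inhibition loosens packing inside structures that look intact. Image each donor's samples together, using identical settings.

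- Use STED to measure actin intensity per bundle width and myosin IIA cluster intensity. Expect both to fall.
- Use STORM to measure vinculin nanoclusters. Expect larger areas with fewer localisations per unit area.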